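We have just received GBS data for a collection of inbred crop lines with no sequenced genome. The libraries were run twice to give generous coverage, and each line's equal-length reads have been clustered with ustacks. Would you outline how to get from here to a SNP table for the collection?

GBS repeatedly samples the same restriction sites, yielding matching tags across lines. Yet cstacks can lose most of these unnoticed, particularly heavily sequenced ones. Instead, combine all consensuses, uniquely named by line, in a FASTQ with constant high qualities, and run ustacks with `-m 1 -M 1`, letting each record count as a locus. Select tags occurring in at least half the lines. Collapse blastn matches of 98% identity or more, because alleles mapped separately reveal no SNP. Then use Bowtie 2 and GATK. Testing has been narrow, so compare your yield with that of cstacks.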